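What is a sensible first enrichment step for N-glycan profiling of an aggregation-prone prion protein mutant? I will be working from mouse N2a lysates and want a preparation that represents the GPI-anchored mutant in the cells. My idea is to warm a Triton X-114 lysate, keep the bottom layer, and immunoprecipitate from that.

Most people would keep the native detergent phase, as you propose, and for wild-type prion protein that captures nearly everything. With some aggregation-prone mutants in N2a cells, however, a substantial minority stays in the upper layer. You cannot dismiss that material as unanchored, or assume its glycans match the rest.

Denature first. Add an equal volume of 6 M guanidine hydrochloride to lysate in 2% Triton X-114 and leave it for 45 minutes at room temperature. Dilute about sixfold with Triton X-114 buffers, separate at 37°C, and discard the upper layer. Nearly all of such a mutant now ends up in detergent.

Unfolding might also draw unanchored protein in, so test a portion with phosphatidylinositol-specific phospholipase C (PIPLC). Use the recovered detergent phase, because the enzyme does nothing visible in the earlier mixture containing roughly 0.5 M guanidine. Redilute about twelvefold in 0.1% Triton X-114 buffer, clear on ice, incubate with and without PIPLC, and separate again. Enzyme-dependent depletion confirms that anchored mutant is present. Much of the released signal goes missing, so take the undigested detergent phase forward for your glycans.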